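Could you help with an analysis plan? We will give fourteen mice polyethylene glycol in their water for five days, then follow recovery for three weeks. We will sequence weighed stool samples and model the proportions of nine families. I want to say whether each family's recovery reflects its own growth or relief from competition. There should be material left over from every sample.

Use the leftovers to measure total load, for instance by 16S qPCR per gram. Your question depends on that more than anything else.

The usual log-ratio Lotka-Volterra fit assumes constant load, which a laxative may upset. Under wide swings, its growth rates can stop resembling those from absolute abundances, although interactions remain fairly consistent and treatment effects more so. This is known only from a single setting, in antibiotic-treated mice, so test whether it carries over to yours.

1. Calculate the variance of load/mean load. Treat a value close to or over 1 as a reason to leave growth uninterpreted. Under 1, interactions and laxative effects should agree well, but the line is a loose one and growth must still pass the checks below.
2. Take as reference a family found in every sample, with the least change in log proportion. Changing reference is unlikely to save growth estimates.
3. Restate laxative effects against the family steadiest during dosing. That may give the signs of strong absolute effects and miss weak ones. There is little evidence behind it, so verify signs in step 5.
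4. Drop each mouse in turn, and vary the growth and interaction penalties separately. Discard coefficients whose sign or rank shifts. With proportions summing to one, the penalty determines the very division between growth and competition that you are asking about.
5. Fit an absolute model to proportions multiplied by mean-scaled load. Keep both fits on ridge, as elastic net may remove different terms from each. Subtract the reference family's parameters from the others, then correlate growth, interactions and laxative effects separately across models. A match establishes consistency, though both could be wrong.

Divide recovery into growth and competition only if the variance is comfortably below 1 and both classes pass steps 4 and 5. Otherwise, report the interactions and laxative effects that pass, relative to the reference, and call the contribution of growth unresolved.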